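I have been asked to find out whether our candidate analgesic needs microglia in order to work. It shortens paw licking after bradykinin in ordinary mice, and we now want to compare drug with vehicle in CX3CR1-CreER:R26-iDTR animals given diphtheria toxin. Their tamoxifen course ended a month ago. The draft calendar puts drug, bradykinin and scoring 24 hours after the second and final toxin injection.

A quick result could credit microglia with a drug action that really involves dorsal root ganglion macrophages. The toxin kills those too, even a month after tamoxifen. They return sooner, so I will move drug, bradykinin and scoring to three days after the last injection, when their numbers should be restored and spinal microglia still scarce. That timing has limited support, and licking scores cannot identify the missing cells. I will therefore stain cord, ganglia and paw skin from the scored mice, looking for depletion in the cord alone among those tissues.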